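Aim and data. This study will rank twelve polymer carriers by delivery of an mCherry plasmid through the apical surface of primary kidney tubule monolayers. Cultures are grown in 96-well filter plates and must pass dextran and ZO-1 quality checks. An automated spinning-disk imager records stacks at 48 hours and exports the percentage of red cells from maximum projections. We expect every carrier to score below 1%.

Projections merge a sealed monolayer with any unpolarized cells lying on it, and those few cells could supply every positive. Selecting the highest plane would worsen the bias. We will therefore classify each positive in orthogonal views as integrated (level with its neighbors and sharing their ZO-1 belt) or overlying (above that belt). Carriers will be ranked by 100 × integrated positives / all integrated cells, with overlying counts tabulated alongside.

The artifact is unproven for these carriers, and transfected cells might be extruded. We will interpret overlying positives only after examining untreated wells, earlier fixations and apical washes for signs of extrusion.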